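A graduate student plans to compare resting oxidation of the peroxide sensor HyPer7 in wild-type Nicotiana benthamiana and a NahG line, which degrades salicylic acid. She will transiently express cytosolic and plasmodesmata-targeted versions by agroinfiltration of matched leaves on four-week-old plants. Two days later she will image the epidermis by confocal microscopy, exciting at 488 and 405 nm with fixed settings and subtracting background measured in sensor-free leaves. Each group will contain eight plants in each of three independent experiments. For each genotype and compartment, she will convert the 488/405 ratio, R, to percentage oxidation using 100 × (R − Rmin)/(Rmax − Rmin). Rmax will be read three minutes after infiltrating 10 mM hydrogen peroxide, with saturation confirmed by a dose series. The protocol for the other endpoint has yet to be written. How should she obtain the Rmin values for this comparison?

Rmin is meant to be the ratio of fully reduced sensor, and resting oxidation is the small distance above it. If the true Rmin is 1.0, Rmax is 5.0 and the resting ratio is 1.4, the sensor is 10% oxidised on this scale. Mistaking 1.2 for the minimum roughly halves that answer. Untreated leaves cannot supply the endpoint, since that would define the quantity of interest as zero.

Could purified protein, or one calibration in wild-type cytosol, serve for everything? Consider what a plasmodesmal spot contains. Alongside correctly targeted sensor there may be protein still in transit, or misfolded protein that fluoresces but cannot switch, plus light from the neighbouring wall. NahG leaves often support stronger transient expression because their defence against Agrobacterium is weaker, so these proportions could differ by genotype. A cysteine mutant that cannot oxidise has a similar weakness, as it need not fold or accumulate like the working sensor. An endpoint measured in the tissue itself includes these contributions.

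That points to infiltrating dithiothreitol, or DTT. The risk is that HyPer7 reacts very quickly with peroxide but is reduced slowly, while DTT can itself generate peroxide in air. So must the ratio go down at all? NahG leaves may handle both peroxide and reductive stress differently, and DTT could leave their sensor more oxidised than at rest. That reading might be perfectly stable, yet using it would give negative oxidation and a genotype difference created by the calibration.

I would have her treat DTT as a candidate, testing 10 mM against a time-matched mock in all four combinations and discarding it wherever the ratio does not fall. An independent floor can come from removing peroxide enzymatically, by co-expressing ascorbate peroxidase in the cytosol or at plasmodesmata to match the sensor. She should use the enzyme alone, since adding DTT would bring back the same risk, and verify that it lowers the ratio against tissue lacking it. Rmin is then the lower of the validated readings, still measured in the tissue itself. If neither works in NahG, she should use wild-type endpoints for both genotypes and label them as such, provided that similar maxima suggest the sensor behaves comparably.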